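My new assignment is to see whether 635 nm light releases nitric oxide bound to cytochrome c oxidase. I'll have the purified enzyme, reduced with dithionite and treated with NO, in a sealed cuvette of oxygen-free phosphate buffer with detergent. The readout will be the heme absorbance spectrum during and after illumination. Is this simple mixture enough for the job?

I'll keep the planned buffer and compare the illuminated cuvette with a matched dark one. Fuel matters when DAF-FM is used in living hTERT-RPE cells, where red light raises the signal with pyruvate, does nothing detectable without substrate and lowers it with succinate. My enzyme is purified and gets its electrons from dithionite, and I'm reading its hemes directly. There are no cells to metabolize a fuel and no dye to load, so a pyruvate comparison would answer nothing. I'll hold temperature and reductant constant and record the spectra as usual.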